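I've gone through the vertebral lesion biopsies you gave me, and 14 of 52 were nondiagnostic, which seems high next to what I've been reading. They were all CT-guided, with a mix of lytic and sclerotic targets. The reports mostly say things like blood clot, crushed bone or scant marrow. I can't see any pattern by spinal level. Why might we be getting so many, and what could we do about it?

My best bet is that sclerotic targets account for much of it. Your 27% is high for lytic lesions but unsurprising for sclerotic ones, which hold few tumor cells and crush easily. Split all 52 by lesion density, then check needle gauge, core length and tip position on the saved images.

Crushed bone suggests a dense target or forceful extraction. Use an 11 to 13G trephine or powered drill, aim for the least dense or most PET-avid part, and take two or three cores of at least 1 cm.

Blood clot points to vascular or cystic lytic lesions, where bone needles retain little. Pass a 16 to 18G cutting needle coaxially into the solid edge, and submit the clot too, since it often contains tumor.

Scant marrow suggests a short core or a miss, so plan from recent MRI or PET and image the needle within the lesion. Some may be benign or treated lesions, which follow-up will reveal.

If the failures were good cores from the right place, ask pathology for deeper levels and cytokeratin staining. Request EDTA decalcification in future, because strong acids damage antigens and DNA.

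Review the 14 patients with their clinicians, as these results don't exclude cancer. Where suspicion persists, repeat the biopsy, ideally at a soft tissue site, and keep open biopsy as the fallback.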